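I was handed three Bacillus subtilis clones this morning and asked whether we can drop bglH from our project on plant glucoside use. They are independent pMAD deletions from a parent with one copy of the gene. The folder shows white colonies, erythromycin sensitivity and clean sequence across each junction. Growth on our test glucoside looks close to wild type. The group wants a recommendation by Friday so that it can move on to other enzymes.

Ordinarily I would take the junction and the lost markers as proof of a knockout and call the gene dispensable. The flaw is that the junction describes one locus and the markers describe the vector. During pMAD construction, a clone can pick up a copy of the target somewhere else, even when its parent had only one. If such a copy were expressed, I could get these same growth curves from a gene that matters a great deal.

So my recommendation depends on whether bglH is gone from the whole genome. I will mark the stocks provisional, purify each clone from a single colony and prepare DNA.

First I will confirm the native deletion with primers outside the homology arms. Next I will test for backbone by PCR, since the folder offers only color and sensitivity.

Then comes the deciding reaction, with both primers wholly inside the stretch we removed. I must keep them off the arms and the retained coding ends. B. subtilis has related glucosidase genes, so I also need to avoid sequence shared with those. The parent should give a band, and a no-template tube should give none. I will amplify an unrelated locus from each candidate preparation too, because bad DNA would otherwise look like success.

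A clone passes if it has the right junction, no backbone and no internal product, with all controls behaving. An internal band could mean a displaced copy, a mixed culture or contamination. In that case I will restreak, extract fresh DNA and repeat, discarding anything that stays positive.

I should not assume these clones are bad. Evidence for displaced copies is thin, with no known rate or mechanism and no proof of expression. A blank also excludes only the segment I amplify. Deep genome sequencing with no reads from the deleted region would spare me this PCR, but we have none. I will repeat the growth curves on clones that pass, and only then advise on dropping bglH.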